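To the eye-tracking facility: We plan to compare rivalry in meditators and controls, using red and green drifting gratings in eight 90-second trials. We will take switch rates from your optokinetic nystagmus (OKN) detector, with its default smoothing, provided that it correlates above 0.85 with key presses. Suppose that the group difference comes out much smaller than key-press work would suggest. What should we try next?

Reply: Your acceptance test asks whether two measures rise together, whereas your question needs them to rise by the same amount. A counter can pass that test while dropping a proportion of real events and adding a constant trickle of false ones. The trickle dominates at low rates and the losses at high rates, so the extremes move inward.

Whichever of your groups switches more slowly could be read too high, and the other too low. You might then attribute the larger key-press effect to reporting habits when the detector had shrunk a real difference. OKN rates do tend to be compressed, even at correlations near 0.9, although the evidence is limited and this explanation is only probable.

Book a calibration session next, with slow and fast switchers from each group. Record reported rivalry and a replay with physical reversals, then plot OKN rate against reference rate. The slope estimates the fraction detected, h, and the intercept the false detections per minute, f. Check the slope against replay, since sloppy key presses also flatten it. Before asking us to shorten the filter, see whether misses actually cluster among closely spaced switches, because compression can occur without that.

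If the groups share their errors, divide the measured gap by h. If not, correct each with its own (measured − f)/h. Report both raw and corrected values.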